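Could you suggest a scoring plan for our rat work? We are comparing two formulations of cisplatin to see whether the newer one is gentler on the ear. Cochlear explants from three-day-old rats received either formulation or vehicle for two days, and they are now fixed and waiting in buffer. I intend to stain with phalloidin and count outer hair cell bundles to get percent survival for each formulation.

Add a myosin VIIa antibody, and count a bundle only when you can follow it through individual confocal planes to its own labeled cell body. Cisplatin can decapitate hair cells, leaving bundles that phalloidin still stains, so the formulation leaving more remnants would look gentler than it is. Divide each formulation's mean intact count by the vehicle mean, scored identically, and multiply by 100. Expect several percent of cells to be affected in neonatal mouse tissue. That estimate may not transfer to rats, so record the fraction of bundles without bodies in all three groups.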